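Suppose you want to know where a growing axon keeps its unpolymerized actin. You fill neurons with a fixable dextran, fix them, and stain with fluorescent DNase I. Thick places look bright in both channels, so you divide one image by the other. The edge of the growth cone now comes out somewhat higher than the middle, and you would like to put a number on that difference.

Before you do, ask what would still stain if the monomer were gone. This probe sticks to pointed ends and mitochondria as well. Blocking it with G-actin won't distinguish monomers from ends, so we wash the monomer out.

Take living sister cells and give them three to five minutes in one percent Triton, in an osmotically matched stabilizing buffer with phalloidin and taxol. Rinse once, and only then fix. Stain and image both sets alike, and subtract background. Region by region, divide mean DNase I brightness in extracted cells by that in cells fixed first. Leave dextran out, since it has washed away. That fraction is your residual, and it belongs next to your enrichment figure.

Where will it be largest? You might guess the edge, with all those filaments. Expect the middle instead, where mitochondria collect probe while keeping dextran out. So your simple ratio probably undersells the edge. That expectation rests on little evidence, which is why you check your own cells. If their edge retains the larger fraction, the gradient might be spurious.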